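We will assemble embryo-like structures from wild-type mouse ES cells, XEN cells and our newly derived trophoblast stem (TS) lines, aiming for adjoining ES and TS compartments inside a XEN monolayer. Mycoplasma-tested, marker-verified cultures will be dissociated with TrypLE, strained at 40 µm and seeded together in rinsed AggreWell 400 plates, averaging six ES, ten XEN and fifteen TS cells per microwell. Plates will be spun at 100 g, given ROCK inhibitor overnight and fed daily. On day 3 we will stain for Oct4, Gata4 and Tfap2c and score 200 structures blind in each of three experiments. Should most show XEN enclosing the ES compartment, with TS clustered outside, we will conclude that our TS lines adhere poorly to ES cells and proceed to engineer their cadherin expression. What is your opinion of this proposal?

Reading adhesion from the final arrangement of an aggregate works best when cells behave like mixed liquids, exchanging neighbours freely until the most favourable contacts prevail. The question is whether these three cell types remain free to do so.

Several handling risks seem minor. TrypLE may trim surface cadherins, but these should be replaced well before day 3. Overnight ROCK inhibition alters cortical tension, although it is temporary and customary in such assemblies. Random loading will leave some microwells with unsuitable ratios, but is unlikely alone to produce one dominant arrangement. The markers should distinguish the three compartments adequately.

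The XEN cells raise a more serious problem. They spread over ES aggregates and secrete abundant laminin and collagen IV, forming a covering with a basement membrane. If that covering closes before ES and TS clusters have joined, it can separate them regardless of how well they would adhere. Ten XEN cells seeded alongside only six ES cells make early enclosure plausible, although results on this effect of XEN number differ between laboratories. TS cells would then sit outside because they lost access to the ES surface, or because XEN cells failed to spread over them. Poor ES–TS adhesion could give the same picture, and a day 3 endpoint cannot separate these histories. Without an established TS line for comparison, the outcome cannot even be attributed to the new lines. Cadherin engineering might then consume months on a defect that does not exist.

The proposed conclusion carries a substantial risk of being wrong, so engineering should wait for two additions. First, aggregate ES and TS cells without XEN, score their attachment after roughly a day, and then add XEN cells. Second, run a TS line known to assemble correctly through both seeding schedules. Good attachment and rescue by delayed addition would point to XEN exclusion, whereas failure of only the new lines without XEN would justify examining their cadherins. Confidence is high that the original readout is ambiguous, but only moderate that early enclosure would prove responsible.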